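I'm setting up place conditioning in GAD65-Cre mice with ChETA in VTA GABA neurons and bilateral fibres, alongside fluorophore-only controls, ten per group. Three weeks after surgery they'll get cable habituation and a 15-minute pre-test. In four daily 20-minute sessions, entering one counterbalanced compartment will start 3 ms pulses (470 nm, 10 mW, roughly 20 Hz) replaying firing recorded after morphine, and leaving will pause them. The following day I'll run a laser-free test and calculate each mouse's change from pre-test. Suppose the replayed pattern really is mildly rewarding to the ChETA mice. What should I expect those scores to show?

Expect a modest positive mean change in time spent in the paired compartment for the ChETA mice, and a mean near zero for the controls. Individual scores will probably overlap, with a few ChETA mice showing no gain or a small decline.

Because playback starts on entry and stops on exit, four sessions give the mice repeated chances to associate that compartment with reward. Any preference remaining in the laser-free test reflects that learning. It may be smaller than the preference during stimulation and may fade as the test goes on. Driving VTA GABA neurons is often aversive, but if this pattern is rewarding, as you suppose, that does not reverse the prediction.

Counterbalancing keeps compartment bias from favouring either direction on average. The controls share the surgery, cable, light and any heating, so those should not create a group difference. Compare the change scores directly between groups, using each mouse as one observation.

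How clearly the effect shows will depend on the scatter. As a rough illustration, a mild reward might add 60 to 120 seconds in a 900-second test, and the standard deviation between mice could be of similar size. Ten per group gives about 80% power for a difference of roughly 1.3 standard deviations, so a real but mild preference could miss significance. Report the difference with its confidence interval, expecting the estimate to favour the ChETA group.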